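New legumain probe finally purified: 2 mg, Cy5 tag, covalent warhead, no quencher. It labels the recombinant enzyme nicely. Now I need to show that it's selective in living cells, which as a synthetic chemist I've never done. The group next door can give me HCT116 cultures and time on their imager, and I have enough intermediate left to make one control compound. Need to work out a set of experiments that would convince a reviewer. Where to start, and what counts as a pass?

Start by labeling live HCT116 cells and scanning a gel of their lysates for Cy5, because that shows which proteins the probe labels. Use your intermediate for a matched control with a nonreactive replacement for the warhead. Your 2 mg is plenty: freeze small aliquots at 1 mM in dry DMSO, protected from light.

Ask your neighbors for six-well plates at about 80% confluence, then work in this order:

- Treat with 0.03, 0.1, 0.3, 1 and 3 µM probe for an hour, including a DMSO control. Wash three times and lyse directly in hot SDS sample buffer to prevent labeling after lysis. Run about 30 µg per lane. A pass is a clear band near 36 kDa, matching mature legumain by western blot.

- At the lowest clear dose, compare your inactive control and an hour of pretreatment with a cell-permeable legumain inhibitor. Both should give little or no 36 kDa band. It should survive 50 µM E-64d, which blocks the likely cathepsin off-targets but spares legumain.

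- Repeat in legumain knockout cells, your strongest evidence. The band should vanish, and anything remaining is off-target or serum background.

- Image after washing and a one to two hour chase in probe-free medium. Look for puncta that overlap with LysoTracker Green and fade with inhibitor or knockout. Unquenched probe can accumulate in lysosomes without reacting, so overlap alone proves little.

If both probe and inactive control give a band near 66 kDa, suspect serum albumin. Non-quenched Cy5 cathepsin probes can label it without their warhead, and the signal survives SDS-PAGE. Your scaffold may differ, so check by running probe incubated with complete medium alone, and by labeling washed cells serum-free, where the band should fade.

Show full lanes, a loading control, unchanged viability and three independent experiments. There is no formal cutoff, but I'd aim for at least 80% of lane signal in legumain, with any confirmed albumin excluded and reported separately, and about 90% competition of the legumain band. If your probe has Asp at P1, also test caspases using apoptotic cells.

If the first gel shows no legumain band, label lysate made at pH 5.5 with DTT. A band there points to poor uptake, so extend live labeling to four hours or more. Otherwise, check legumain expression by western blot.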